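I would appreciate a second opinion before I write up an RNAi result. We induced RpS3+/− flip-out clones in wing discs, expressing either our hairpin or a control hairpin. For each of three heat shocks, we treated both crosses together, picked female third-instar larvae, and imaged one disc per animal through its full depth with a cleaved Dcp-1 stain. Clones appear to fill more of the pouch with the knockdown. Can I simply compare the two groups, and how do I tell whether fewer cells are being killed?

Minute clones occupy substantially less of the wing pouch in males than in females, even though border apoptosis shows no detectable sex difference. This causes trouble when groups contain different proportions of each sex, because a female-rich group can look rescued. You picked females for both crosses in every batch, so sex composition cannot explain your difference. Go ahead with the ordinary comparison.

1. Outline the pouch and the clones using the same rules for every disc, preferably with the genotypes hidden. Divide total loser area within the pouch by pouch area to obtain one coverage value per larva.

2. Plot those values by genotype and heat shock. Coverage varies between batches even within one sex, so compare each knockdown group with the controls treated alongside it.

3. Estimate the genotype effect with batch included as a blocking factor. Report the difference and its confidence interval, and check that the direction is consistent across the three heat shocks.

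4. Define the border as loser cells within about two cell diameters, or 8 µm, of wild-type cells. Divide the number of Dcp-1-positive losers in that zone by all losers in it. Calculate the same fraction separately for clone centres. Include the basal sections, where dying cells tend to lie.

5. Compare these fractions between genotypes, again treating each larva as one observation and accounting for batch.

6. Read the two measurements together. Higher coverage with reduced border death supports protection from competitive killing. Higher coverage with unchanged border death points towards a growth effect. Border death can also fall without any gain in area, so report both outcomes.

Your existing discs are sufficient for this analysis, and they need no adjustment for sex. State in the methods that the animals were female, and present the conclusion as applying to females.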